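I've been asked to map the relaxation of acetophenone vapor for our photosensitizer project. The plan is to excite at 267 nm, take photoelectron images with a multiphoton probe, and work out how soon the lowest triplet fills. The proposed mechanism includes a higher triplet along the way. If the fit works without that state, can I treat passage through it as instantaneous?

I can't on that evidence alone. With nitrobenzene, this sort of probe sees the singlets while missing a step of around 5 ps that appears in solution absorption. I don't know that the problem reaches beyond nitroaromatics, but I can check with broadband transient absorption at 267 nm in hexane and isopropanol. An extra matched decay and rise with steady shapes would suggest an intermediate, moving bands would send me to a cooling model, and nothing new would leave fast passage credible. I'll schedule that measurement before assigning any rate.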